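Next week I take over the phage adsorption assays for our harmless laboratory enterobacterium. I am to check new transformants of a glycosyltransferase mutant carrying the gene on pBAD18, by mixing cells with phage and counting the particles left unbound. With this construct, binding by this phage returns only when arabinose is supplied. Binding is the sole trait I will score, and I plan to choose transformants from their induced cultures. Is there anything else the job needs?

A glycosyltransferase on pBAD18 makes me pause, because I remember that induction can conceal a rescue. With Erwinia amylovora EAMY_2231, secreted polysaccharide returns without arabinose and stays around the mutant level with it. If I were measuring secretion, I would have to give the uninduced culture an equal say.

But my trait comes back only with induction. There is no uninduced rescue for arabinose to hide, and judging from uninduced cells would make good transformants look like failures. The ordinary reading is the correct one here.

I'll grow the transformants with 0.2% (w/v) arabinose and no glucose, so that the promoter is active. The wild type and the mutant, each with empty vector, will get the same treatment. Then I'll match cell densities, add equal amounts of phage, allow the same adsorption time, spin down the cells and titer the supernatants. A cell-free tube will give me the input count.

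I'll keep the transformants whose induced cultures repeatedly bind phage as the wild type does.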